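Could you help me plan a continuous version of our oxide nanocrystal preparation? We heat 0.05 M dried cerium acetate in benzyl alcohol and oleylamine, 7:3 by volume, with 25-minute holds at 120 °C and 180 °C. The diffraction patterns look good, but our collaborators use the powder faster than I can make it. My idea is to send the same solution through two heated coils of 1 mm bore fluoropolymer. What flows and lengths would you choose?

Your solution will plug those coils if it travels alone, so add a water stream and allow it to boil. The likely explanation for the benefit is that steam propels the organic droplets, which stay liquid and keep reacting. Leave off any back-pressure regulator, since it may cancel that effect.

1. Bring precursor at 2 mL/min and water at 1.5 mL/min together in a room-temperature T-fitting.
2. Use three successive 3 m coils, at 120 °C, at 180 °C and for cooling. You need not match your 25-minute holds.
3. Clamp the open end into a vented flask, shielded inside a fume hood.
4. Recover the yellow solid from the phase beneath the emulsion, and wash it with ethanol and cyclohexane.
5. Time a tracer through the line, because vapour makes calculated residence times unreliable, and tune the length by yield.

Plan on around twenty times the production rate of a small batch, with crystals about double the size. Check the size against your existing patterns. Behaviour over long runs is unknown, so compare early and late fractions.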